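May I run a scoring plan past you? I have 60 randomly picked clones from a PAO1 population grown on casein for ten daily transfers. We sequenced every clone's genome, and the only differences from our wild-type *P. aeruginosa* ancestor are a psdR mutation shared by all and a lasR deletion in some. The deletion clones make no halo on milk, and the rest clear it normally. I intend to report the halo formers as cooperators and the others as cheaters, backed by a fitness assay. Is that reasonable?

Yes, go ahead. The usual worry after evolution on casein is that some halo formers are rpoS mutants, which make LasB but sponge off their neighbors' aminopeptidase. Uncharacterized clones therefore need a growth test with N-acetyl-L-glutamate as their sole nitrogen supply. You have a genome for every clone, however, and your halo formers differ from the ancestor only in psdR, which affects peptide uptake and is nonsocial. That hidden class is absent from your sample, so the extra plate is unnecessary.

Divide the number of halo-negative clones by 60 and attach a binomial confidence interval, remembering that a sample this small can miss rare types in the flask.

For the fitness assay, grow a few clones of each kind separately on casein for 24 hours. Also mix a marked deletion clone at 1:99 with one of your halo formers, which already shares its psdR allele. Work out each strain's growth rate as ln(final CFU/initial CFU)/time. Poor solo growth, together with a mutant-to-cooperator rate ratio above 1 in the mixture, justifies your labels.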